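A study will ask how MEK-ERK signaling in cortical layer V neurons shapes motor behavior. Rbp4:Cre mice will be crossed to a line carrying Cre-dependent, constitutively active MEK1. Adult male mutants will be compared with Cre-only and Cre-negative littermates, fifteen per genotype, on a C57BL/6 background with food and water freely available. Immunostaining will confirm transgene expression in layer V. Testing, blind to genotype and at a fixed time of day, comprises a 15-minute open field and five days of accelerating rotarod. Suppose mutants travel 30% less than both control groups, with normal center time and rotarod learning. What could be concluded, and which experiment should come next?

The open field registers how far a mouse chooses to walk in fifteen minutes. Attributing a reduction to MEK-ERK signaling in layer V requires that the transgene caused it, and that it did so by acting in those neurons. The first step is well supported. Cre-only and Cre-negative littermates address the driver insertion and background, while blinding and fixed testing times address observer and circadian effects. Normal center time argues against marked anxiety, and normal rotarod learning argues against gross incoordination.

The second step is assumed. Staining layer V shows that the transgene is present there, but says nothing about where else it is active. Rbp4 encodes retinol-binding protein, made chiefly in liver and also in fat, and the driver labels some neurons outside layer V, including in the dentate gyrus. A Cre transgene need not copy the native gene's pattern, but even brief peripheral Cre activity during development would switch on MEK1 permanently. Because active MEK1 drives proliferation and alters metabolism, there is a real risk of organ overgrowth or systemic illness. A mildly unwell mouse could explore less yet still perform normally when forced to stay on a rod for a few minutes. Free access to food does not exclude this, and neither control group would share the problem.

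The result would therefore show that activating MEK1 in the Rbp4-Cre lineage reduces spontaneous locomotion in males without a detectable rotarod deficit. It would not yet locate the cause in cortex, so corticospinal tracing or cortical recordings could end up characterizing changes unrelated to the behavior.

The next experiment should be a survey of these same animals when their brains are collected, covering body and organ weights, histology and transgene expression in liver, fat, gut and other major organs, along with the remaining brain. If expression is essentially cortical and the organs are normal, proceed to layer V circuit work. If there is substantial expression or disease elsewhere, deliver Cre-dependent active MEK1 locally by virus to the cortex of neonatal Rbp4:Cre mice, and credit layer V only if the reduced locomotion reappears.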